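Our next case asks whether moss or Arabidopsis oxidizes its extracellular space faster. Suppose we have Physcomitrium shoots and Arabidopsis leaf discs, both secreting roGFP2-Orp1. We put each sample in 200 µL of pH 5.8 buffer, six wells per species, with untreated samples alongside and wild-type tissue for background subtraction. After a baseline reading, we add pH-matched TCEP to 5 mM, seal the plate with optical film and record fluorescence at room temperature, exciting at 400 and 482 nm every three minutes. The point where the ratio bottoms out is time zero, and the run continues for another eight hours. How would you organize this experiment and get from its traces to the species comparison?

The sensor reports a balance between oxidation and reduction. Forming its disulfide raises the 400/482 ratio, and TCEP lowers the ratio by breaking that bond. Recovery therefore tells us how fast the tissue oxidizes the sensor only once the reductant has gone.

As planned, we never remove it. Each well holds 1 µmol of TCEP, which works well at pH 5.8, reacts only slowly with air and also consumes peroxide. Even if a small piece of tissue supplied, as a rough illustration, 10 nmol of oxidant per hour, it would use less than a tenth of that reserve in eight hours. We should expect the ratios to fall and stay low. Any late rise would depend on tissue mass, TCEP penetration and local depletion, all of which differ between a thin moss leaf and a cuticle-covered disc. The lowest point of the trace would not mark the start of free reoxidation.

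We therefore add a washout. After the baseline, we reduce the samples until the ratio levels off, rinse them several times on an identical schedule, and add fresh buffer. That moment becomes time zero, and we start reading immediately. Untreated and wild-type samples receive the same washes, while a few wells keep their TCEP as a reduced reference. At the end, we add excess peroxide to find each sample's fully oxidized signal.

For the analysis, we subtract the matching wild-type background from each channel, calculate the ratios, and convert them to fraction oxidized using the reduced and oxidized readings. We then compare initial slopes or half-recovery times across the six wells per species, and repeat with independently grown material. The species with the consistently shorter half-time after washout oxidizes the extracellular sensor faster.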